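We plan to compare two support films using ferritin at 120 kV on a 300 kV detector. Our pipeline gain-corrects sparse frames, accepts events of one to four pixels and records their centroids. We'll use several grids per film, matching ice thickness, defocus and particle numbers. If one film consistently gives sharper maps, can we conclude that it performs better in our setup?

Thicker ice would be the obvious rival explanation, but you're matching that. You are also locating signals by their weighted centres, which can go astray when a signal has a long, faint side. At 120 kV this blurs the contribution of events covering five or more pixels, probably through backscatter. Such events are better placed at their brightest pixel, and better still spread evenly over their footprint.

That problem needs large events to reach the image, however, and your pipeline accepts nothing above four pixels. For the compact events that you keep, brightest pixels and centroids perform about equally, and centroids are the recommended choice.

Run the comparison with your counting as it stands. A difference that repeats across grids supports choosing the film with the sharper maps.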